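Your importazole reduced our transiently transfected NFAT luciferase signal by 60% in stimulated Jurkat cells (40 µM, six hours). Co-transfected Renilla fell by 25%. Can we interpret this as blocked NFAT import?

Not on its own, although it fits, since importazole is known to inhibit NFAT import. If the 60% is raw firefly signal, normalising to Renilla leaves about a 47% reduction. Importazole can lower levels of transiently expressed proteins within hours, though this varies and may not hold in Jurkat cells. The Renilla drop suggests some general loss of expression or viability, and may understate it, because Renilla made before treatment persists while most firefly is made after stimulation. Reduced calcium signalling or AP-1 activity would also lower this reporter.

To test import directly, pretreat for an hour with DMSO or 10, 20 and 40 µM importazole, stimulate with 1 µM ionomycin for 30 minutes, and stain or fractionate for endogenous NFAT1. Include 1 µM cyclosporin A as a control, and blot whole lysates too. NFAT1 that shifts down to its dephosphorylated form but stays cytoplasmic supports an import block. If it stays phosphorylated, the effect is upstream, and if it enters the nucleus normally, the effect is on transcription or later.

When you repeat the reporter, check viability and run a constitutive firefly control to catch effects on plasmid expression or luciferase itself, since Renilla may not track firefly. The NFAT reporter should fall clearly further than that control. For now, you can say that importazole reduces NFAT reporter activity.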